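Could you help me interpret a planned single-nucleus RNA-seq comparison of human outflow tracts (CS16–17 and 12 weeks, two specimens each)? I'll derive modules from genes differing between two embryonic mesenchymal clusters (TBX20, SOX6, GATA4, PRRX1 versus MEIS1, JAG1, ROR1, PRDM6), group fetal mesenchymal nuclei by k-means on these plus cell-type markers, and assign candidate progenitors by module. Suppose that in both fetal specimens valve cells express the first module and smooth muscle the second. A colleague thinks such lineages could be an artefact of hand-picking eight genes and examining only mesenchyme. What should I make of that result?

I first ask what the procedure forces. Running k-means on module genes will tend to produce groups that differ in those genes, so separation alone tells me little. But nothing requires the valve markers to accompany the first module and the contractile markers the second. The modules were defined in separate, embryonic specimens, and in fetal nuclei they could have been absent, mixed or unrelated to cell type. Their alignment in both specimens is therefore informative.

Could picking eight genes manufacture it? They would have to be unrepresentative of the embryonic difference, or chosen after looking at the fetal data. Provided they were fixed beforehand, I think that unlikely, since they come from the embryonic contrast and make biological sense. TBX20 and GATA4 fit cushion mesenchyme, while JAG1 and PRDM6 fit developing arterial smooth muscle. Restricting the analysis to mesenchyme is also reasonable, because that is where the immediate precursors of both cell types lie. It leaves earlier origins, such as endocardium, neural crest or second heart field, unresolved, but it does not create the pairing.

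The remaining limit is that cells can converge on an expression programme without sharing ancestry. To overturn the assignment, however, the populations would largely have to exchange programmes between the two stages. Continuity is much simpler, and it agrees with cushions forming valves and wall mesenchyme forming the arterial media.

I would read the result as good support for the first embryonic cluster being the candidate progenitor of valve interstitial cells, and the second that of smooth muscle. Your colleague's artefact is unlikely. Scoring the remaining differential genes, without those eight, on fetal cells annotated independently would answer the objection cheaply. I would keep the word candidate, because these data infer lineage and cannot exclude minor contributions from other populations.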